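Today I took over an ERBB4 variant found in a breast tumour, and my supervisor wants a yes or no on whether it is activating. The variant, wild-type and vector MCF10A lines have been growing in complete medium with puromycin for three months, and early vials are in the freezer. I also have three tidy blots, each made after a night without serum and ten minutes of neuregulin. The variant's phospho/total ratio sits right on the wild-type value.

I can't answer no from these blots. An activating variant could give exactly this picture after a short pulse, so a fourth repeat would settle nothing. What I chiefly need is lysate from cells that have lived without EGF as long as they would in a growth test.

First I'll thaw the early vials and check expression, since wild-type ERBB4 may have faded despite puromycin. I also need an S303F line as my known activator.

I'll plate thinly, wash the next morning and start day 0 in medium lacking EGF but containing 10% serum and the remaining supplements. Half the wells get 50 ng/mL neuregulin-1β throughout, and all get fed together. On day 8, I'll blot phospho-ERBB4, total ERBB4 and actin, then divide the variant's phospho/total ratio by wild type's for each medium.

Alongside, I'll seed 2,000 cells per well in 96-well plates and normalise day 8/day 0 viability to wild type.

Consistently higher phosphorylation means yes, especially with extra growth. If S303F doesn't separate, I can't interpret a negative. If only S303F rises, I'll try IL3-deprived Ba/F3 cells.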